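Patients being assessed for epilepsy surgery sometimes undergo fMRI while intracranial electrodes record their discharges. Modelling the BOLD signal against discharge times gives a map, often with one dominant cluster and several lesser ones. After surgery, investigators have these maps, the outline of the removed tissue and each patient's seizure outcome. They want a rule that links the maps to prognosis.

The usual rule predicts failure whenever the strongest peak remains, but this assumes that measured strength tracks importance. Measured strength also reflects attenuation near contacts, and contacts are placed around the suspected focus. The crucial cluster may therefore rank second, and removing it can succeed. It follows that only resecting no significant cluster should suggest failure. Contrast those maps with maps whose dominant peak was resected, and leave everything between indeterminate, since pooling weakens failure predictions. This explanation is unproven and laboratories report mixed results, so check whether your resected secondary clusters adjoin electrodes.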